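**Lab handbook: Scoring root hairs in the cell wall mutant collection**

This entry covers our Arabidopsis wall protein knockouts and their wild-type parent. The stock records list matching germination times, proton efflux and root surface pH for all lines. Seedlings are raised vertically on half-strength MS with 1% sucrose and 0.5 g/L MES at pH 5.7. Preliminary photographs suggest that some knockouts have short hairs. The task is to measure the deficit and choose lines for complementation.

Use the standard plates. A second medium containing 10 mM MES is needed when lines differ in proton extrusion, because a strongly pumping root can acidify ordinary plates and stunt its own hairs. These knockouts match their parent in both efflux and surface pH, so unequal acidification cannot explain a difference between them.

1. **Pour all plates from one batch.** Hair length responds to nutrients and pH, and variation between batches could resemble a phenotype.
2. **Sow each knockout beside its parent on several plates.** Alternate their positions so that neither always receives the same lighting or the drier edge.
3. **Stratify the seeds together and photograph at three days of growth.** Equal ages keep developmental differences out of the comparison.
4. **Select the same stretch of mature root each time.** Young hairs near the tip have not reached their full length.
5. **Trace a few hundred hairs per line with the labels hidden.** Individual hairs vary widely, and blinding prevents the scorer from favouring those that fit expectations. Record burst or branched hairs too, since wall defects can cause either.
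6. **Average by seedling, then by genotype within each plate.** Counting every hair as a replicate would exaggerate precision.
7. **Calculate knockout minus parent for each plate.** Report the mean difference and confidence interval, and use a paired test. Apply Holm's correction when testing several lines, because multiple tests increase the chance of a false positive.
8. **Repeat promising lines with an independent sowing.** A reproducible deficit justifies the work of complementation.

Record a consistent deficit as a short-hair phenotype of that line and move it forward. Restoration of normal length by the wild-type gene will then tie the phenotype to the knockout.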